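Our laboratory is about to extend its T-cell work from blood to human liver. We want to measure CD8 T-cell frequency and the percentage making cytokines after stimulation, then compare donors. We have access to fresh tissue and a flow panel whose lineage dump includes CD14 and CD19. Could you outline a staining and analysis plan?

Make one change first: take CD14 out of the dump. In human liver, some genuine single CD8 T cells carry this monocyte marker and are strong cytokine producers. Dumping them lowers your count and selectively removes responsive cells. The loss depends on the donor and cannot be reliably reconstructed from a shared channel.

1. **Give CD14 a dedicated channel.** Do not replace it in the dump with HLA-DR, CD36, TLR2 or TLR4, all of which are enriched on the same T cells.

2. **Prepare and stain.** Set up stimulated and unstimulated aliquots of your usual liver preparation, and block Fc receptors before adding antibodies.

3. **Include a fluorescence-minus-one control.** This tube of liver cells gets every stain except CD14.

4. **Gate live, lymphocyte-sized cells and strict singlets.** Real T cell–monocyte doublets also stain for both CD3 and CD14, so these gates remain essential.

5. **Identify the T cells.** A workable definition is CD45+CD3+CD8+ and negative for CD4, CD19 and CD56.

6. **Display CD14 last.** Place the boundary using your control. Resist writing off the positives as doublets, because after strict gating such cells have normal T-cell size and appear single on imaging. Absent CD14 RNA would not make them artefacts either, since CD8 T cells in culture acquire the protein through contact with myeloid cells.

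7. **Check a few donors.** Findings vary from lab to lab. Fresh enzymatic digests typically have just under a tenth of these gated cells positive, and sometimes nearly half, while other preparations can contain very few. Within each file, compare CD8 frequency and the cytokine-positive percentage with and without CD14 exclusion. That shows what a dump would cost in your hands.

8. **Report the inclusive result.** Count CD14-positive singlets in each donor's CD8 total, and calculate cytokine percentages from that whole population.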